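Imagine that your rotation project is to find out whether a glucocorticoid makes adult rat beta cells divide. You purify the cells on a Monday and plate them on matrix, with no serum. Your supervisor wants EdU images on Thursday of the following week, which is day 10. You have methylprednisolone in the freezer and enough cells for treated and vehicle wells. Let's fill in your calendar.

Write "first dose" on the day after plating. Your deadline is that first Thursday, day 3. Why not let them rest until Sunday? Because by day 6 they can be perfectly viable and no longer proliferate in response to the steroid, and you could wrongly dismiss an active drug.

You won't use up the effect by beginning early, as cells keep joining in for around two weeks. So renew the treatment every three days and label on days 7–10. Only one laboratory's work defines this window, so try both start days yourselves, with equally long exposures.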